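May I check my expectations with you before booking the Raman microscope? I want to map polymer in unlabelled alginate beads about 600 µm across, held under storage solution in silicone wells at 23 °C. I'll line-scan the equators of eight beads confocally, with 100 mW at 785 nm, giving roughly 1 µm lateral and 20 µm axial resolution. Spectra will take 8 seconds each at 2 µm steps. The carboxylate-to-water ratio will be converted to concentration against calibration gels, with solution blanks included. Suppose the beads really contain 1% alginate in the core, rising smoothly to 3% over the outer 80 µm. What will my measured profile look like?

You should see a flat core near 1%, rising smoothly to about 3% over the outer 80 µm, then dropping sharply to the blank outside.

Your steps put 40 points across that rise. The 20 µm axial resolution costs little at the equator, where the bead's curvature shifts the radial position by well under a micrometre across the focal depth.

Would another wavelength give a different profile? It would change signal strength and resolution, but you already resolve the gradient comfortably, and calibrating at the same wavelength accounts for the spectral response. At 785 nm, fluorescence is low and water and alginate absorb little, so immersed beads should barely warm. I'd book it.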